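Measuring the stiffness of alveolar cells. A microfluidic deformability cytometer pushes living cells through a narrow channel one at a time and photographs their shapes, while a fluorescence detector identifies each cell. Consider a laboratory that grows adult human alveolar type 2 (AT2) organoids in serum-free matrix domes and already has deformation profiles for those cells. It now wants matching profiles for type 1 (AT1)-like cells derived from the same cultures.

Each profile comes from a cell that survived digestion, so preparation shapes the result. Conventional differentiation, which combines LATS inhibition with withdrawal of Wnt activators and growth factors, can leave adult organoids unhealthy and hard to separate intact. Withdrawal is not needed to induce the AT1 marker AGER. Add the inhibitor (initially 10 µM TRULI) to complete expansion medium for seven days. Digest in TrypLE at 37°C, pipetting and inspecting every four minutes for up to thirty. The product is mixed and largely transitional, so gate on AGER after verifying that surface staining survives digestion.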